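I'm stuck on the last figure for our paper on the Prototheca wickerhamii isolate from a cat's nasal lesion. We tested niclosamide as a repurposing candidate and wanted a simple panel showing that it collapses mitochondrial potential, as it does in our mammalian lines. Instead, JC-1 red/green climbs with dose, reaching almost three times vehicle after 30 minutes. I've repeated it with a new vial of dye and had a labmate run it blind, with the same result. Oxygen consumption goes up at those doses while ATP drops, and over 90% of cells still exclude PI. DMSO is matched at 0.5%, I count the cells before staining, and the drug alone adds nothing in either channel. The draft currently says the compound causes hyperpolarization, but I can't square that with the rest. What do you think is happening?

I think niclosamide is uncoupling the mitochondria, and JC-1 is misleading you. In P. wickerhamii, even the standard uncoupler CCCP can raise red/green, so a rise doesn't establish hyperpolarization. Higher oxygen consumption with lower ATP in intact cells is the classic uncoupling pattern, so I'd take hyperpolarization out of the draft. Don't read the rise as depolarization either, since the dye may not be tracking potential at all.

The reversal may depend on strain and protocol, and its cause is unsettled. There are three explanations worth considering:

1. Falling ATP disables dye efflux. Walled cells such as yeast pump out cationic dyes, and Prototheca may do the same. If vehicle cells are barely loaded, stopping the pumps could let in enough JC-1 to form red aggregates regardless of mitochondrial potential.
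2. Niclosamide increases dye entry. A change in envelope permeability or plasma membrane potential could do this without admitting PI.
3. Niclosamide and JC-1 associate. A lipophilic anion can pair with a cationic dye and alter its uptake or aggregation, which your drug-only control wouldn't reveal.

In one session, run vehicle, niclosamide, CCCP or FCCP (try 5 to 20 µM) and a respiratory inhibitor such as azide, at a dose that stops oxygen consumption. Include cell-free JC-1 with and without niclosamide. Plot red and green separately, and image the cells.

Read the CCCP or FCCP control first. Unless it clearly lowers the ratio, JC-1 can't give you a direction. If azide also raises the ratio, energy-dependent efflux is the best explanation. If only the uncouplers do, suspect entry or ion pairing, and extra red without cells points to direct association. Dim vehicle cells alongside treated cells with diffuse or peripheral red would support a loading artifact.

For a replacement panel, try 50 to 100 nM TMRM, loading to a plateau before adding drug. Use it only if you see mitochondrial staining that FCCP removes, since TMRM can be pumped out too. You need a probe that passes this control before claiming that potential collapses.

Otherwise, make oxygen consumption and ATP the figure, ideally showing that niclosamide still stimulates respiration after oligomycin, provided oligomycin works in your isolate. You could write, "Niclosamide increased oxygen consumption and reduced ATP while most cells retained membrane integrity, consistent with mitochondrial uncoupling." Put the JC-1 ratio in the supplement with its uncoupler control, stating that it does not establish whether or in which direction potential changed.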